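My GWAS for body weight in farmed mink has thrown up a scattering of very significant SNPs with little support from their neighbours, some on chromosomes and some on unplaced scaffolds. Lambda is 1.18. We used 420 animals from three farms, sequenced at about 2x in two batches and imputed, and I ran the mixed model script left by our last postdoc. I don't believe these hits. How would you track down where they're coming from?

I'd suspect genotyping artefacts tracking sex first. Male mink weigh roughly twice as much as females, so X or Y reads mapping elsewhere can produce isolated hits if the script omits sex.

- Check that the model fits sex, farm, batch, age and kinship, and that IDs line up. Verify sex from X depth.
- Tabulate the top SNPs' genotypes and raw depth by sex, batch and farm. If they split by sex, BLAST their flanks against mustelid X and Y sequence. If by batch, call and impute both batches together.
- Male-derived references can hide Y within scaffolds or other chromosomes. Flag windows where normalised female depth is below about 30% of male depth (this misses some Y), and confirm by male-specific PCR.
- Look for excess depth, excess heterozygosity and low mapping quality, which suggest collapsed repeats. Drop those sites, plus any with imputation INFO below 0.8 or MAF below 5%.

Then rerun, both jointly and within each sex. Real hits should keep their direction and have support from SNPs in LD.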